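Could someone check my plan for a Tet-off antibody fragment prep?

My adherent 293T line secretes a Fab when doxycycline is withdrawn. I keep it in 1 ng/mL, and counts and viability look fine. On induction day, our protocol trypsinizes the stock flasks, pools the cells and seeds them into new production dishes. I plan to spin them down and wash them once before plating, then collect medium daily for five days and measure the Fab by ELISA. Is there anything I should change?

Keep the wash and go ahead with your plan. It takes only a few minutes and clears residual trypsin along with the doxycycline.

The time to avoid washing is when you induce an established 293T layer where it sits, as with Tet-off vector producers in stacks. Those cells are barely attached and must stay put through days of harvesting. A rinse tends to leave less product overall and more variation between vessels, probably because it weakens their hold. At around 1 ng/mL, draining and refeeding removes enough drug without that risk.

Your protocol trypsinizes the cells on induction day. By the time you wash them they are already in a tube, and the layer you will collect from has yet to form, so the wash cannot loosen it.

I would do it this way:

1. Aspirate the stock flasks, rinse with PBS and trypsinize as for any passage.
2. Quench with complete medium lacking doxycycline. Use serum tested for tetracyclines, since contaminated serum can keep the promoter repressed.
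3. Pool the cells and centrifuge at about 200 × g for five minutes.
4. Remove the supernatant, resuspend gently in 10 mL of warm, drug-free medium, and centrifuge again.
5. Take up the pellet in fresh medium and count viable cells. Counting at this point means that losses in the tube won't alter your seeding density.
6. Plate at your protocol's density and leave the dishes undisturbed overnight.
7. Check attachment, then collect and replace the medium each day, pipetting slowly against the wall. These later changes need no rinses.
8. Clarify each collection and run your ELISA. Multiply each concentration by its volume and add the amounts to get total Fab.

Keep one extra dish in doxycycline as a repressed control. It will show how much of your signal is background or leaky expression.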